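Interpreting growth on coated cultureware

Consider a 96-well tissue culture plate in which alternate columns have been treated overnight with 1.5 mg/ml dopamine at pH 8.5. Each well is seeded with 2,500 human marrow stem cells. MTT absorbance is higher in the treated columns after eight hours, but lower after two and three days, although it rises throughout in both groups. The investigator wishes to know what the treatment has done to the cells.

A metabolic assay reports the combined activity of all cells present, so a low value alone cannot establish toxicity. Nor does firm attachment guarantee rapid growth. On a substrate that already suits cells, substantial polydopamine can promote attachment while delaying division. The resulting lead lasts about 12 hours and becomes a deficit over 24–72 hours.

To identify this behavior, express each blank-corrected reading relative to untreated wells of the same age. Then obtain cell numbers from DNA in parallel wells and calculate absorbance per cell. Equal values per cell, together with a lower total, indicate a smaller population of normally active cells. Reduced EdU incorporation confirms slower division. Exclude assay interference by incubating MTT and formazan on cell-free coatings and by repeating with an ATP assay.

Free polydopamine may leave cells unaffected, because the slowing depends on contact with the coated surface. Dilute or brief coatings may show nothing, and poorly adhesive substrates may show a net gain.

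Support comes chiefly from one laboratory, and results elsewhere are inconsistent. Verify the crossover with each new cell type and coating protocol.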